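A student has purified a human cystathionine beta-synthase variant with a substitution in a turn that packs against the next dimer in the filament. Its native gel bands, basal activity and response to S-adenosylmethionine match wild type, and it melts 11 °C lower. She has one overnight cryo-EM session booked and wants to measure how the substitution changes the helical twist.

**1. Do her assays show that there is a twist to measure?**

No. Free dimers can catalyze and respond to activator, and oligomer bands do not establish that filaments exist on grids. The altered contact and reduced stability are better warnings. The sample could be almost entirely dimers, which filament tracing would miss.

**2. How should she process the first images?**

She should blob-pick at the dimer's dimensions, using a box about 1.5–2 times its longest axis. She should add a larger pick for tetramers and classify without references or helical symmetry. Tracing, and with it the twist measurement, becomes worthwhile only if micrographs or classes show filaments.

**3. What should she settle before the overnight session?**

She should screen the variant beside wild type frozen at the same concentration in the same buffer. Activator needs its own solubility check and grid, since it may bring out short filaments. The evidence for these warnings is preliminary, and a destabilized domain can also lower the melting temperature, so her own images must decide.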